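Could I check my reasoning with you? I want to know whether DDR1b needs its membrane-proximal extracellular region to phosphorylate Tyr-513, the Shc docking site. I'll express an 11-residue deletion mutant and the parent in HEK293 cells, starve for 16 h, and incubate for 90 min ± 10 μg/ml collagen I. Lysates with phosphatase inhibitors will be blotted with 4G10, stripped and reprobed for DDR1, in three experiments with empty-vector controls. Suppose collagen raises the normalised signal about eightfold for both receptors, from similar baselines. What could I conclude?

The interpretation depends on what 4G10 detects. It binds phosphotyrosine in many sequence contexts, and DDR1b has several phosphorylated tyrosines, including others in the intracellular juxtamembrane region and those in the activation loop. The band sums these signals. If Tyr-513 supplied, for illustration, a fifth of the total, its complete loss could disappear within ordinary blot variation. Loss at that site in both basal and stimulated lanes could also leave the fold increase unchanged. An extracellular deletion may well affect all sites alike, but that is the assumption the experiment would need to test.

The deletion also removes only 11 residues from a linker roughly 50 residues long, so any conclusion applies to that stretch alone.

The result would show that those 11 residues are dispensable for overall collagen-induced tyrosine phosphorylation of DDR1b at this dose and time. Preserved Tyr-513 phosphorylation would be plausible but unmeasured. To establish it, the same lysates should be probed with a phospho-Tyr-513 antibody, normalised to total DDR1, with a Y513F receptor as the specificity control. Targeted mass spectrometry is an alternative, and collagen-dependent Shc binding that is lost in Y513F would provide functional support.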